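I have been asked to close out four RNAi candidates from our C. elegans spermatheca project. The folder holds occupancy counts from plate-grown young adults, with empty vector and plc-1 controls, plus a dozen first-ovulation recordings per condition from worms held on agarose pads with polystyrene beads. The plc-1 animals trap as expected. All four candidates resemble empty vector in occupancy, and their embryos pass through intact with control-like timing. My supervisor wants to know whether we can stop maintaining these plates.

The worms in those recordings were held still by beads, so their embryos got through without any help from crawling. That matters for how much I can trust a negative.

I would hesitate if I had only the counts. A knockdown can give ordinary occupancy in animals that roamed until they were killed, yet fail most transits once immobilized, possibly because body wall contractions help empty a weak spermatheca. In that case I would need to film before discarding anything.

Here the condition that could expose such a defect has already been applied. Empty vector animals completed transit, so the mounting looks sound, and the candidates did equally well. Are there enough animals? The chance of seeing no failures is (1 − p)^n, where p is the failure rate and n is the number filmed. For a 30% defect and twelve worms, that is 0.7^12, or about 1.4%, which I can accept.

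I will retire all four as planned. The record will say that no defect was detected under these RNAi conditions, since knockdown may have been incomplete.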